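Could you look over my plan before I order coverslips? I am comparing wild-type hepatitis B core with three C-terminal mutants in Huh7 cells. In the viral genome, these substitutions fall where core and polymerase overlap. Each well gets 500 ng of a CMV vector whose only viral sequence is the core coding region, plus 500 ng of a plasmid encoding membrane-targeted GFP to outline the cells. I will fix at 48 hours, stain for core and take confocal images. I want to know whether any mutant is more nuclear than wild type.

A hasty review would reject your 1:1 mix for hiding nuclear core, and it would be wrong. That concern arises when the second plasmid supplies viral polymerase, which tends to keep core in the cytoplasm and is best started below one-fifth of the core plasmid's mass. Your second plasmid supplies a membrane marker, and your core vector makes no polymerase. The genomic overlap leaves nothing to complement here, so keep your mix and proceed as usual.

1. Stain wild type at a few doses and times. It can be substantially nuclear early or at low expression, so you need your own baseline.
2. Transfect wild type and mutants side by side, with identical DNA amounts, fixation time and antibody.
3. Code the slides and classify about 500 core-positive cells per sample as mainly nuclear, mainly cytoplasmic or mixed. Do three independent experiments.
4. Check for comparable expression by Western blotting, and confirm shifts by fractionation, which may be less sensitive than imaging.

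A comparably expressed mutant that consistently exceeds your matched wild type can be reported as more nuclear.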